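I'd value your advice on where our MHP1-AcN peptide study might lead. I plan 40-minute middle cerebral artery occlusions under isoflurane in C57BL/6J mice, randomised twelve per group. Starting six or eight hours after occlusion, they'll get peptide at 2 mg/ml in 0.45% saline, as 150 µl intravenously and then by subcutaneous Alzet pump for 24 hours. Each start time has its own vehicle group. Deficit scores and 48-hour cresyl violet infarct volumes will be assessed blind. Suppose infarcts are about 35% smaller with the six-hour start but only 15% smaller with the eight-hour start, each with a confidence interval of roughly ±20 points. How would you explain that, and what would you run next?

What catches my eye is the width of those intervals. The six-hour reduction runs from about 15% to 55%, which supports protection. The eight-hour result runs from 5% worse to 35% better, so it fits either no effect or a useful one. The gap between them is 20 points, with an uncertainty of roughly ±28, so you wouldn't yet have established that the start times differ.

Still, a fading benefit is the explanation I'd favour. By eight hours, more of the threatened tissue is irreversibly injured and inflammatory signalling is further along, leaving less for the peptide to rescue.

Could the peptide be precipitating or losing activity during a day in a warm pump? To explain the gap, that would have to affect the eight-hour group more, but both get the same formulation at the same temperature for the same 24 hours. Both also receive 300 µg intravenously, roughly 12 mg/kg in a 25 g mouse, regardless of what happens in the pump. Any loss would be shared, and the regimen evidently delivers enough to protect at six hours, so it doesn't change my reading. The separate vehicle groups also account for the timing of handling and pump implantation.

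Next I'd repeat the same regimen with starts at four, six and eight hours, again randomised and blinded with matched vehicles, and make the treatment-by-time trend the primary analysis. Resolving a 20-point gap between six and eight hours alone would take roughly 45 to 50 mice per group for 80% power, whereas the wider span should give a larger contrast that needs fewer per group.

Then, particularly if the deficit scores track the infarct volumes, I'd take the six-hour start into a four-week study with sensorimotor testing, including aged mice of both sexes. Lasting functional benefit from treatment that late would be a strong reason to develop the peptide further.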